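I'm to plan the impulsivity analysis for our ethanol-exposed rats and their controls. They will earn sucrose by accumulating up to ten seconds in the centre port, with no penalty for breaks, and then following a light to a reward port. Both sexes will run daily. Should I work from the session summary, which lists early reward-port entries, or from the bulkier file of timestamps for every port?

What must happen for an event to reach that summary? The behaviour has to begin, and then be carried through. A measure with an added condition drops every real case that fails it.

I've met this in BioID, where an enzyme tags neighbouring proteins with biotin. A true neighbour can stay faint because it takes the tag poorly, possibly for lack of exposed lysines.

My faint neighbour would be a rat that starts too soon but turns back. The summary would credit it with perfect waiting, and I could report no impairment where there is one.

I'll take the timestamps, then, and make withdrawals with a quick return before the cue a main outcome alongside early entries. They are usually several times more numerous, and may separate groups that entries don't. I'll set duration cutoffs for flicker and disengagement blind to group, drop correction trials, and express both counts per trial. Holds over four seconds get their own analysis, since a difference is likeliest there.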